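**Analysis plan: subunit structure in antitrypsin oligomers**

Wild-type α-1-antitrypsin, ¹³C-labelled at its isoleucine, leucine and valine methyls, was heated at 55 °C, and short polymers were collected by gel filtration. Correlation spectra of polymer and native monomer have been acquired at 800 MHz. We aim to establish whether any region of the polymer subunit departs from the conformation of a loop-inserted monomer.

**Primary comparator.** All structural conclusions will rest on monomer cut at P1–P1′ by chymotrypsin, despite substantial loss to covalent complex. The higher-yielding Glu-C product will serve for assignment near 321 K. Its inserted strand is four residues too short, which perturbs methyls around the base of sheet A by as much as 0.3 ppm and could mimic an interface.

**Preparation.** Following a pilot, bovine chymotrypsin and antitrypsin (molar ratio 1:1.5) will react overnight at 37 °C. We will quench with serine protease inhibitors, purify by anion exchange, and verify purity by SDS-PAGE and the cut by mass spectrometry.

**Comparison.** Comparator and polymer will be measured in one buffer at 328 K. Assignments will be transferred first for peaks within 0.05 ppm in ¹H. We will map Δδ = √[ΔδH² + (ΔδC/4)²] onto the structure.

**Interpretation.** Differences seen solely against the Glu-C product will be attributed to strand length. Only those persisting against the primary comparator will count as candidate polymer features. Inferences about linkage will be reported as indirect.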